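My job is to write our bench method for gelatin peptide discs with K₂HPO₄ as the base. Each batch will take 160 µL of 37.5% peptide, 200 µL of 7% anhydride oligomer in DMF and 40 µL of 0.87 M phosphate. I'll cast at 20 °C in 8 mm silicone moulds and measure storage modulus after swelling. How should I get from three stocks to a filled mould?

One of these stocks is a small, strong dose of salt. It ends up diluted tenfold, but the liquid around the pipette tip will briefly meet it at nearly full strength, in a mixture that is meant to set. A local excess like that can push a polymer out of solution. With nothing else happening, there is time to stir it back in. If a network is already forming, the patchiness gets built in.

Here the polymer is the peptide, which gives a white precipitate with concentrated phosphate, probably by salting out, and the oligomer starts the network. If I vortex all three together briefly, I'll get uneven discs and record too low a modulus for the recipe. Could I hold the phosphate until the end? That would leave the solid to dissolve during cross-linking, so I'd expect the same trouble. Cutting the dose is no answer either, since the base keeps the amines reactive.

Fortunately this particular precipitate redissolves, so I can let it come and go before anything reacts. I'll add the 40 µL of phosphate to the 160 µL of peptide and mix thoroughly for at least 30 s, carrying on until it is completely clear. Only then will I add the 200 µL of oligomer, start the timer, vortex for 5 s and promptly fill the mould.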